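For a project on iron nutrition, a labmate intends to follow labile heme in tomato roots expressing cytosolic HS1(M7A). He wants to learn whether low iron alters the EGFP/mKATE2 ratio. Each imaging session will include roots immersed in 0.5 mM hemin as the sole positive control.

He needs a second control. Without surfactant, hemin leaves functional HS1(M7A) unresponsive in Nicotiana benthamiana leaf discs, though findings vary by lab. There, 5-aminolevulinic acid (ALA) raises labile heme and gabaculine lowers it. Tomato roots need their own test of both approaches. He should compare 0.5 mM hemin, 1 mM ALA and their vehicles after 24 hours in darkness, adding a short hemin dip for surface absorbance and rinsing before imaging. He should troubleshoot if neither works, and otherwise adopt whichever reproducibly brings the ratio below its controls.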